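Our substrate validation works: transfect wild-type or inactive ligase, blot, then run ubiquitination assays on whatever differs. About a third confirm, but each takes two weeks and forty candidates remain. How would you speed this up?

I would run all forty through each stage in batches, and save ubiquitination assays for the best few.

1. Make doxycycline-inducible wild-type and inactive ligase pools, ideally in knockout cells. While they select, use one large transfection per construct to make lysate for every candidate with a good antibody.
2. Run DIA or TMT proteomics on both pools after about 6 and 24 hours of induction, with three or four replicates. Early decreases are likelier to be direct. Adding diGly enrichment after brief proteasome inhibition gives ubiquitination evidence in parallel.
3. Check the hits by RT-qPCR and set aside those whose mRNA falls comparably. An inactive ligase can also lose transcriptional repression, making a repressed target look like a substrate on a blot. Revisit these last, since some may be degraded as well.
4. Do one large denaturing His-ubiquitin pulldown per condition, after four hours of 10 µM MG132, and split the eluates to blot for each survivor. This replaces a separate IP for every candidate.

Include two confirmed substrates throughout as positive controls, and treat undetected proteins as untested. Expect roughly two to three months, depending on the mass spectrometry queue.

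If proteomics is unavailable or antibodies are limiting, clone the candidates as GFP fusions with an internal mCherry control and screen by flow cytometry in 96-well plates. Confirm those hits on the endogenous protein, since tags can mask degrons.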